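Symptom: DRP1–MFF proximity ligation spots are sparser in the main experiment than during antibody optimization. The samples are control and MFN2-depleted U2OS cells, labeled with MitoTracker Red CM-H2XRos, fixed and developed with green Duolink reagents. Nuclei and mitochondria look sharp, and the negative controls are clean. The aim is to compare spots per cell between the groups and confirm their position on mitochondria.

Suspect the MitoTracker, which can reduce spot numbers when loaded before fixation. Equal dosing may not give equal losses, because uptake depends on membrane potential.

Repeat with parallel coverslips for each group. Count spots only on those without dye. Stain the others to show location in single planes and measure mitochondrial content, switching to immunofluorescence for content if potential differs.

Do not rescale the existing counts, since evidence is limited and no correction factor exists. To confirm the cause, compare stained and unstained coverslips from both groups under identical imaging.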